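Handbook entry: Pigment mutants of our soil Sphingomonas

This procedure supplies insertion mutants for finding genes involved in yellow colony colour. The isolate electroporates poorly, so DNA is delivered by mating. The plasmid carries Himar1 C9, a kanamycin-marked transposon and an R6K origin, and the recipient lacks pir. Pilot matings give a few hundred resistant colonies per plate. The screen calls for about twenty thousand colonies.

1. Keep C9. A weaker enzyme helps when a replicating donor must survive expansion in the recipient and C9 transformants fail or decline. This plasmid cannot replicate without pir and need not persist, so high activity helps.

2. Mate as usual and plate on kanamycin, counterselecting the mating donor, to recover recipients with insertions.

3. Scale up with independent matings, because these limit the share of sibling mutants.

4. Pick colonies with altered colour and sequence their transposon-chromosome junctions, since resistance alone does not confirm or locate an insertion.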